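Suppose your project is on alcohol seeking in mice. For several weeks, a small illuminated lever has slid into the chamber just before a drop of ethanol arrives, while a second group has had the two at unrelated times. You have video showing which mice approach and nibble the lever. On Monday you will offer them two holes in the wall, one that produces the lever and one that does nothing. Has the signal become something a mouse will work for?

Book the chambers through Thursday. In rats, an ethanol cue can fail the first test yet reinforce poking in some later ones, sometimes only among sign-trackers, your lever nibblers. That evidence comes from one laboratory, so check the time course in your mice. Other laboratories commonly get food-cue effects in one session without describing habituation.

Run four unrewarded daily tests. Take active minus inactive pokes, paired minus unpaired, modeling all days together, and compare nibblers with the remaining paired mice. Could exploring new holes hide an early preference? Possibly, but that is unproven, and brief familiarization won't guarantee Monday's result.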